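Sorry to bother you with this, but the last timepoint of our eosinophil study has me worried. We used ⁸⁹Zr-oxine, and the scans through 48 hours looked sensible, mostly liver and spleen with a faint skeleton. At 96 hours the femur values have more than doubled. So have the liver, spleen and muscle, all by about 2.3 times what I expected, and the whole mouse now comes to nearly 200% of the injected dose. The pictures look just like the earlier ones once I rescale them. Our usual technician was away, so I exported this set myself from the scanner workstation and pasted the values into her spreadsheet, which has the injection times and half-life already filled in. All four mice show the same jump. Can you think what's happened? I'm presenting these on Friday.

It looks as though the decay correction was applied twice, which is easy to fix. Zirconium-89 has a half-life of 78.4 hours, so the correction at 96 hours is 2.34, matching your jump. Most likely your export was already corrected to injection time, and the spreadsheet then corrected it again. Biology can't raise the whole mouse above the injected dose, and a uniform multiplier explains why the rescaled pictures look normal.

To confirm it, compare your export's settings or DICOM header with the technician's 48-hour file. In the Decay Correction field, ADMIN means corrected to injection, while START means corrected to the start of the scan. Also look at the whole-mouse activity before the spreadsheet touches it. At 96 hours, no more than 43% of the injected activity can physically remain, so a value around 85% has already been corrected. The best single check is to re-export one 48-hour scan exactly as you did this one and put it through a copy of the spreadsheet. It should come out about 1.53 times her result.

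Then re-export the 96-hour set with her settings, or bypass the spreadsheet's correction for those rows. If you can't get to the workstation before Friday, divide each value by the decay factor for that mouse's actual elapsed time, which is 2 raised to the power of the hours divided by 78.4. Your whole-body total should land at roughly 85%, which is plausible. In the unlikely event that the exports match, check that you pasted into the raw-value column and that the scanner was set to ⁸⁹Zr.

Judge the femur only after correcting it. A small remaining rise would be unsurprising, since released zirconium collects in bone. You shouldn't need to repeat any scans, and the corrected data should be fine to present. Just regenerate the 96-hour images on the same color scale as the others, and note the export setting in the spreadsheet for next time.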